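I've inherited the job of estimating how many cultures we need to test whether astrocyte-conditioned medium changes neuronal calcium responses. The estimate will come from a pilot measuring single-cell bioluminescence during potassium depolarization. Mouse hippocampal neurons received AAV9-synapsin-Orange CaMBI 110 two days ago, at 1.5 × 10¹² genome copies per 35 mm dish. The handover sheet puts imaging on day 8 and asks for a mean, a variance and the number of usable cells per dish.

All three numbers depend on the sensor still working, and day 8 worries me. With this much virus, CaMBI can form widespread puncta by day 5. Those neurons would look well labeled while giving little bioluminescence and no response. I'd be basing our sample size on a depressed mean, a distorted variance and a poor yield.

I'll rebook for day 4 and stagger the next transductions as insurance. Tomorrow I'll begin daily puncta counts at high magnification, because the evidence behind that date is slim. My cue to record is diffuse fluorescence plus a sister dish whose light output rises with potassium.

What if it's too dim? I can allow another day if the cells are faint and uniform. If they're punctate, I need new cultures, imaged earlier or tried at a lower dose.

Even on day 4, I'll flag punctate cells from their appearance before I see any traces. The mean and variance will come from the remaining cells, and I'll report the excluded fraction and allow for it when budgeting dishes.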